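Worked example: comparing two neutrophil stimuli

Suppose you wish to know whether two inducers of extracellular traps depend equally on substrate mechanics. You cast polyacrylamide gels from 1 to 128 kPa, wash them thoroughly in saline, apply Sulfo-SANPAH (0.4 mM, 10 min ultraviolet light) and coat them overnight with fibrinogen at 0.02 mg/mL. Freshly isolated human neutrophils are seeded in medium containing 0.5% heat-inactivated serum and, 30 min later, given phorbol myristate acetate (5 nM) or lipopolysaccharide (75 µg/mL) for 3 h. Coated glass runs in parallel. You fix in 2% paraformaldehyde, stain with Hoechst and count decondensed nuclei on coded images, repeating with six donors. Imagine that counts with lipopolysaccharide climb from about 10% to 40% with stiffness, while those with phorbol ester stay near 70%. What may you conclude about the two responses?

The first consideration is whether the preparation itself induces traps, since no unstimulated wells are described. Residual acrylamide is toxic, but thorough washing removes it. Ultraviolet exposure ends before the cells arrive, and leftover Sulfo-SANPAH hydrolyses or reacts with protein overnight. Heat-inactivated serum at 0.5% contributes little complement or nuclease activity, while paraformaldehyde and Hoechst come too late to initiate a response. Fibrinogen is more interesting because it engages neutrophil integrins. However, to explain the trend, contact and handling alone would have to drive roughly 30% more of the cells into decondensation on stiff gels. Fresh, resting neutrophils usually give only a few percent over this period. Adhesion that helps cells respond to lipopolysaccharide is part of the effect being studied.

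The surfaces could also differ in how much fibrinogen they present or how many cells they retain. All receive the same coupling chemistry, though, and a fourfold artefact would require large differences in coating or strongly selective cell loss. The steady phorbol ester counts argue against a general failure to retain or recognise decondensed nuclei on soft gels.

Finally, phorbol ester might look insensitive because its response has reached a ceiling. A value of 70% leaves some room to rise and ample room to fall, although an endpoint at three hours could conceal differences in speed. This limits the claim to the dose and time used. A flat response also makes mechanistic sense, since phorbol ester activates protein kinase C directly and bypasses surface receptors.

The reasonable conclusion is that the two responses depend unequally on the substrate. Under these conditions, lipopolysaccharide-induced trap formation rises about fourfold with stiffness, whereas the response to 5 nM phorbol ester is largely independent of it. Medium-only wells on each gel would establish the exact baseline, but are unlikely to overturn that contrast.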